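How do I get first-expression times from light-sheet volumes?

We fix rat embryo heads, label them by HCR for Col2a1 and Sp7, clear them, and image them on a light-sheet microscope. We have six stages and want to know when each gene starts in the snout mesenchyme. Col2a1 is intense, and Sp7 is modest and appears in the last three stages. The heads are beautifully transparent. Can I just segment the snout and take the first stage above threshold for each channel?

I would keep those volumes for anatomy and get the dates from HCR on fresh-frozen sections. Your specimens were stained as fixed whole mounts, which can miss the first weak expression in tightly packed facial mesenchyme. Transparency helps you see the label that is there, but it cannot show that labeling was sensitive enough. Thresholding could therefore give Sp7 an artificial lag. You cannot rule that out by adding probe or by pointing to Sp7 in another part of the specimen.

Start with new embryos, especially from the three stages that seem to lack Sp7. Work fast in cold, RNase-free PBS and stage by morphology. Embed the heads unfixed in OCT, set them straight on dry ice, and store them at −80°C. Take an unbroken series of 12–20 µm sections across the snout onto charged slides, since the first domain may be tiny.

A conventional first run uses about 15 minutes of cold 4% paraformaldehyde on the slide, followed by ethanol at 50%, 70%, 100% and 100% for five minutes apiece. Rinse in PBS and try it without protease. Prehybridize at 37°C for 10–30 minutes, add the two probe sets at 4–16 nM, and continue with your normal washes and hairpins. Judge probe concentration by signal relative to background in the youngest snout that stains.

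Use a confocal with identical settings throughout, and give Sp7 your least autofluorescent channel. Believe a domain once it beats the no-probe control on successive sections in several animals. Follow both genes back until the region is blank. If you run out of stages first, report onset as no later than your youngest stage. A tie leaves the order open. Always say which preparation gave the date.

The basis for this is slim and comes from mouse jaw, so check the size of any discrepancy by dividing stage-matched littermates between the two workflows.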